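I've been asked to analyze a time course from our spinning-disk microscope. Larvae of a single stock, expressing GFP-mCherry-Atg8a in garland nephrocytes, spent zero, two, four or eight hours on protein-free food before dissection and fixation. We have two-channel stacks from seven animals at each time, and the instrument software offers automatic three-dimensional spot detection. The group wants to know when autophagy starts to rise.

Spot detection is tempting, but these cells seem to digest the reporter too rapidly to display large autophagosomes, whatever the microscope. Induction could push spots below threshold and look like suppression. I can't trust mCherry either, since the freed tag may linger in clumps.

What I need to find is when whole-cell GFP falls, because that is the sign of rising autophagy.

I'll trace each cell at its midplane, subtract background from its mean green intensity, and average within animals using one selection rule. Each animal's value gets divided by the mean of the time-zero animals, and my statistics will count larvae.

Not every lab sees the same behavior, so I'll request Tor and Atg5 knockdowns with a matched neutral hairpin, expecting dimmer and brighter cells respectively. Exposure must stay fixed throughout.

Protein withdrawal can also slow translation and change cell size. I'll therefore want plain GFP under the same driver on the same diet, plus electron microscopy at the first dim time point. The curve will be a relative index, and I won't report its slope as a degradation rate.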